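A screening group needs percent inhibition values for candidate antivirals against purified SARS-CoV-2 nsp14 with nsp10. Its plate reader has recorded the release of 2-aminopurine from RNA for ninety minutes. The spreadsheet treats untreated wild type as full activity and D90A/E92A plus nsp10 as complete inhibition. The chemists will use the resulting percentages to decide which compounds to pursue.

Each linear slope equals background plus catalysis. If the mutant has relative rate r, subtracting it shrinks the assay window to 1 − r, so apparent inhibition equals true inhibition divided by (1 − r).

The spreadsheet therefore assumes r = 0, a point on which labs disagree for unknown reasons. Take zero from enzyme-free RNA and measure the mutant yourself.

A stray RNase should work without the partner, whereas nsp14 depends on it. Thus, assay separately purified mutant and nsp10 singly and together at matched concentrations. Comparable activity alone suggests contamination. Activity requiring both supports residual catalysis, without excluding wild-type carryover.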